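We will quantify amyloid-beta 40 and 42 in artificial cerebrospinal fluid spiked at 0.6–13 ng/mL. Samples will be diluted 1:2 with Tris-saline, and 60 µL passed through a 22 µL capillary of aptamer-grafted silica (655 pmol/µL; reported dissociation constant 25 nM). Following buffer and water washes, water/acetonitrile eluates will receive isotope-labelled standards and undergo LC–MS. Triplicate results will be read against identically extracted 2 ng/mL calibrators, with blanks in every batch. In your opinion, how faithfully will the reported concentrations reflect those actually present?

I start with the peptide in the tube, where it can stick to walls or aggregate. At roughly 0.1 to 3 nM, aggregation should be slow in freshly prepared samples, but adsorption can be appreciable, especially for amyloid-beta 42. The calibrator shares that loss, so only a difference in the fraction lost matters. Recovery of 50% against 60%, for example, would read about 17% low. With samples only about threefold below to sixfold above the calibrator, I expect modest differences given low-binding tubes and matched handling, mostly at the bottom end.

Next comes the capillary, where I wonder whether inactive aptamers could leave too few sites. It nominally holds about 14 nmol, while the highest sample delivers roughly 0.1 pmol of each peptide. Even with only 1% active, sites are in excess by several hundredfold or more. Their concentration, about 6.5 µM, would still be 260 times the dissociation constant, ample for retaining a load of a few column volumes. Saturation is therefore implausible.

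Some peptide will then leave in the washes or resist elution. The labelled standards arrive too late to correct that, covering only subsequent losses and ionisation. However, this far below saturation, each peptide should lose a roughly constant fraction, which its identically extracted calibrator cancels. The blanks will reveal carryover.

I therefore expect the reported concentrations to track the true ones well, to roughly 10 to 20%, even if absolute recovery is incomplete and differs between the peptides. Each needs reading against its own calibrator, and amyloid-beta 42 at 0.6 ng/mL will be the least certain value.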